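A bacterial geneticist would naturally assume that an edit in an essential gene is harmless if its carriers are still detectable after recovery. Yet damaged cells can linger, probably on spare enzyme capacity, and vanish at different rates for different genes. Persistence thus exaggerates health, and does so unevenly enough to distort comparisons.

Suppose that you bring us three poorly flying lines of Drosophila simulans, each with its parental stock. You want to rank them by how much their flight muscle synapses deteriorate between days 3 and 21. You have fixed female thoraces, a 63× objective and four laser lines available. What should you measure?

Anti-HRP tracing is tempting, but membrane can outlast synapses as those bacteria outlast their damage, which could make your worst line look best. The geneticist can wait for losses to level off. You cannot count on waiting, because failing arbors may grow.

In aging, flight-impaired D. melanogaster, length often rises or holds, varying with background and perturbation, while the fraction of boutons retaining Synapsin and dPak falls much more consistently. We only suspect this in your species, so pilot all three stains at both ages, confirming labelling in young controls. Identify boutons by HRP within a fixed volume, and rank lines by their loss in percentage of marker-positive boutons relative to their own parental stocks.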